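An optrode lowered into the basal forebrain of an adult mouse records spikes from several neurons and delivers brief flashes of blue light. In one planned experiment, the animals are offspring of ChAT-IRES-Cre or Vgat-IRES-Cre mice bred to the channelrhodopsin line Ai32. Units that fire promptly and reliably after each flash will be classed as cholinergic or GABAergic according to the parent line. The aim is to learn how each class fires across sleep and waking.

A directly driven unit shows that a cell contains opsin, so its identity depends on how the opsin got there.

Let A be the number of labeled cells that belong to the intended adult class. Let D be the number outside that class labeled through earlier Cre expression, and E the number wrongly labeled for other reasons. Recombination is permanent, so for a cross:

Specificity = A ÷ (A + D + E).

A Cre-dependent virus delivered in adulthood cannot register earlier Cre activity. If it reaches a fraction f of the intended cells and wrongly labels V others:

Specificity = fA ÷ (fA + V).

Virus therefore helps chiefly when D is large. For ChAT-Cre in this region, D is usually tiny, and both routes give nearly pure cholinergic labeling. For Vgat-IRES-Cre, a cross can label most cholinergic neurons too. These would answer the flash directly, and no latency criterion would remove them.

The procedure follows from this difference.

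1. Use adult virus for Vgat mice, and either route for ChAT mice.
2. For virus, confirm atlas coordinates with a pilot, then inject a DIO channelrhodopsin AAV into driver-only mice about eight weeks old. Begin with the 30 nl used for patching, and check that it covers the electrode site. Include histology animals and Cre-negative littermates.
3. Leave four weeks for expression. If the littermates show label, use a lower titer or another batch.
4. Estimate specificity around the recording site as double-labeled cells divided by all opsin-labeled cells. Use ChAT immunostaining or Vgat in situ hybridization as appropriate, and look for 0.95 or more.
5. Examine every crossed mouse and reject those with obvious ectopic expression, which occasionally occurs with Ai32.
6. Classify light-driven units only from animals that pass.

The error terms are not constants, and reports from different laboratories disagree. Measure the ratio for your own driver, reporter, region and recording age.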